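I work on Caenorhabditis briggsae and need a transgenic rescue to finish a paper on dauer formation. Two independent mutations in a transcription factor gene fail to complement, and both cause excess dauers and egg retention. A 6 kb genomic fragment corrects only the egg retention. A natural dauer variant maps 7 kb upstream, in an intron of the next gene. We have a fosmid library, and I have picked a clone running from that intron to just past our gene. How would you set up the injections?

Pick more clones before you inject. Your mapping shows where isolates differ, but dauer control may also require invariant elements farther upstream or well downstream, where your clone has almost nothing. The corrected egg laying does not establish expression in the cells controlling dauer entry.

Choose overlapping fosmids covering about 25–40 kb on each side, including the entire neighboring gene. Inject them together, so that they can recombine in the array, starting at about 10 ng/µL each with a fluorescent marker. In parallel, inject each fosmid separately, the 6 kb fragment and the marker by itself. Score dauers and egg retention separately in three or more independent lines per mixture, with at least three assays apiece.

If only the mixture works, shorten each end in turn, and check that disrupting your gene abolishes rescue. If everything fails, extend the coverage or try complex genomic carrier DNA before doubting the gene. These distances are borrowed from one C. elegans locus, so let your trimming establish what C. briggsae needs.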